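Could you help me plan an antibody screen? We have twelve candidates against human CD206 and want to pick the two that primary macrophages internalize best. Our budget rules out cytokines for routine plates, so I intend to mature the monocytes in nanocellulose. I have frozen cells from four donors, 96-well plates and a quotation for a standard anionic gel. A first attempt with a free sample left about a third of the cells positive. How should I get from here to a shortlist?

Hold that order and ask which group carries the charge. Standard anionic gel is usually carboxylated, which can cost you half your positive cells. Phosphorylated fibrils should give around four in five, while sulfated ones do little better than unmodified cellulose. With so few target cells, differences between your antibodies could disappear into background.

1. Buy 0.5% phosphorylated wood nanofibrils with about 0.84 mmol/g phosphate, and autoclave at 121°C for 15 minutes.
2. Using a positive-displacement pipette, blend one volume of 10× PBS into 19 volumes of gel.
3. Fold one volume of concentrated monocytes into 20 volumes of the salted gel. These small additions keep the solids near their starting level. Choose the cell density in a pilot.
4. Plate 40–50 µL per well and bring to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
5. Feed with 100 µL on day three.
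6. On day six, measure CD206 frequency and intensity beside each donor's unstimulated and M-CSF/IL-4 controls. Those few wells justify a little cytokine, because this approach rests on small donor groups and a single phosphorylated material.
7. Measure viability that day with a dead-cell dye. ATP can read low in gel without extra death.
8. Once the supply passes, run all twelve antibodies at equal concentrations with an assay that distinguishes internal from surface signal. Include isotype controls, Fc blocking and competition with excess unlabeled antibody or soluble CD206. Rank the specific signal within each donor, since receptor intensity varies considerably between people.

If you compare the old gel alongside, adjust solids to match storage modulus at 37°C. Finally, expect these cells to lack CD163 and release more IL-1β than cells on plastic. If your intended target is a conventional M2a macrophage, confirm both finalists on cytokine-derived cells.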